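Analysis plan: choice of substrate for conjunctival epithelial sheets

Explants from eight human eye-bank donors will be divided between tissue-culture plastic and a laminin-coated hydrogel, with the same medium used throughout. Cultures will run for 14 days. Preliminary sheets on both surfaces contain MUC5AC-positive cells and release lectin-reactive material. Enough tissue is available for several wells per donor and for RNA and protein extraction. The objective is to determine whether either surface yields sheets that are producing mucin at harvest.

Before plating, we will freeze RNA and protein from every donor's dispase-isolated epithelium as the baseline for explant-free harvests on days 7 and 14. Without it, a large first-week loss would go unseen. Final staining and secretion cannot decide the question, since both may draw on mucin made earlier.

The primary outcome will be retained MUC5AC expression, 2^−(ΔCq at harvest − ΔCq at baseline). Here ΔCq is MUC5AC Cq minus the mean for stable reference genes, and efficiencies must approach 100%.

We will also quantify MUC5AC of about 500 kDa and larger per microgram of reduced lysate. Stored and secreted mucin will be assayed separately with UEA-1, using a constant collection window. Both will be divided by total cell protein, so that better growth is not credited as better production.

A surface will qualify if transcript stays quantifiable, the large protein stays distinct, and every outcome is sustained across the second week. Stained sheets lacking transcript will fail. Because established limits are lacking, pilot donors will define minimum levels and replicate variation will define acceptable declines.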